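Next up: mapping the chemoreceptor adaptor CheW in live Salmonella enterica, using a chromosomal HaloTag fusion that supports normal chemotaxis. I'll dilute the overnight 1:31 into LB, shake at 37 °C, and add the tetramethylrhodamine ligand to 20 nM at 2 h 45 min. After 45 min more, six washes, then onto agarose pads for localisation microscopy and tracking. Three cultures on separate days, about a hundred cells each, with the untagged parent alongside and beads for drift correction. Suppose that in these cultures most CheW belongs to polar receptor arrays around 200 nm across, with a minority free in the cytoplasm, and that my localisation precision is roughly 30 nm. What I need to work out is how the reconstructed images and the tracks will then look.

Let's ask what this method needs from our cells. HaloTag labelling is easiest in mammalian cells, where the ligand enters readily. Salmonella has an outer membrane and efflux pumps, so 20 nM will probably label only some CheW. Would that hide the arrays? Each contains hundreds to thousands of copies, so even a small labelled fraction should mark it. Partial labelling also helps us isolate single emitters, although the poles may need some initial bleaching.

Could the reactive ligand stress the cells and change the pattern? We would need substantial damage within 45 minutes, and a nanomolar chloroalkane that reacts selectively with its tag is very unlikely to cause that.

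Localisation also relies on molecules staying fairly still during a frame. Array-bound CheW does, but free fusion protein, diffusing at roughly a few square micrometres per second, moves several hundred nanometres in 20 ms. We will therefore miss some free molecules, which affects the measured proportions without changing the overall picture.

So we expect bright patches or caps at one or both poles, over a sparse cytoplasmic scatter. Our 30 nm precision corresponds to about 70 nm of blur at half maximum, so a 200 nm array should appear roughly 200–220 nm across, with its lattice unresolved. Most tracks will stay at the poles, showing apparent steps of about 50–60 nm from localisation error alone and nearly flat mean squared displacement curves. A minority will be short, fast tracks through the cell body, best captured with exposures of a few milliseconds.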